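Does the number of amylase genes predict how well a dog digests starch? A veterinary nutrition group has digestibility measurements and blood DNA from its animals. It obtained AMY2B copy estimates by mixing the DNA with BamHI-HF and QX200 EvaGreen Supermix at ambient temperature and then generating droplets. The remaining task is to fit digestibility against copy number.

Droplets count separate molecules, so m linked genes register once, and register m times only after separation. The regression therefore depends on digestion, which BamHI-HF may scarcely begin in this mix at ambient temperature. The resulting bias is of uncertain size, so check before fitting. Confirm that sites fall between repeats and outside the amplicons. Incubate DNA and enzyme in supermix for 15 minutes at ambient temperature and, separately, at 37 °C. Compare both on a gel with uncut and conventionally digested DNA. Remeasure under the condition that cuts, confirm against a predigested sample, and then fit.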